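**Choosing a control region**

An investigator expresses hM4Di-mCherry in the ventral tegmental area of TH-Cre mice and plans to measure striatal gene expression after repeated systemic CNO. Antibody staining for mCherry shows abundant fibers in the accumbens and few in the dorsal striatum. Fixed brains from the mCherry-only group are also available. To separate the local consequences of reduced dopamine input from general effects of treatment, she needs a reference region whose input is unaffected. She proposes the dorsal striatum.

The staining cannot justify this choice. Because mCherry is attached to the receptor, faint dorsal label means that little receptor is detectable there. Transduced neurons may still send many axons dorsally, and inhibiting their cell bodies can reduce release from those axons. Normalizing to an affected region could cancel a real expression change or create a misleading one.

The investigator should first section the mCherry-only brains, in which the free reporter fills axons independently of the receptor. Serotype, promoter, titer, volume, coordinates and expression time must be comparable between groups. She should confirm similar cell-body labeling, including any spread into the substantia nigra, and then stain and image matched striatal levels identically. Every area reached by either label counts as potentially affected, although labeling alone does not demonstrate inhibition.

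A candidate reference should lie outside that territory. Before calling it spared, she should measure dopamine release there with and without CNO. If no region qualifies, she can compare each region with its counterpart in CNO-treated mCherry-only mice.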